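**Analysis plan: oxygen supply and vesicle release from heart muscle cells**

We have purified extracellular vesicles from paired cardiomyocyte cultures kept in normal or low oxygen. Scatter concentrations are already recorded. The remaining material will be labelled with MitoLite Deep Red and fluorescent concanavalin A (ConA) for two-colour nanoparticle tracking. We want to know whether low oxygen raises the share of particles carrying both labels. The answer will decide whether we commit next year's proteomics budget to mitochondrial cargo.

**Main risk.** The budget decision depends on MitoLite remaining detectable beside ConA. Although their targets differ, adding them together can remove nearly all MitoLite counts. Both groups would then appear to lack double positives, hiding any real difference. We will therefore apply MitoLite first and verify both channels before comparing groups.

**Labelling.** Each dye will be titrated alone to a nonsaturating concentration with particle-free dye blanks. We will incubate 10 µL of vesicles, at about 1 × 10¹⁰ particles/mL in PBS, with 1 µL of MitoLite working solution in darkness at room temperature. After a provisional hour, we will add 1 µL of ConA working solution without washing. At about two hours overall, we will dilute to 1 mL with PBS and measure scatter and both fluorescence channels.

**Acceptance check.** One preparation per condition will first supply unstained, single-stained, simultaneous and sequential aliquots, closely matched for volume, dye concentration and exposure time. Positive fraction is fluorescent concentration divided by scatter concentration. Retention is the dual-stained positive fraction divided by the single-stained one.

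Even sequential labelling may lose up to about a third of MitoLite positives and a quarter of ConA positives. Losses beyond replicate variation will prompt a longer first incubation or less ConA. Unequal retention between conditions could mimic an oxygen effect and must be resolved first.

**Specificity.** Scatter sizes and counts will be compared with unstained material to detect aggregation. Colocalization must disappear after 30 minutes in 0.5% NP-40, applied before dilution. ConA binds glycans and can survive detergent, so its signal alone will establish neither vesicle identity nor endoplasmic reticulum origin.

**Decision.** We will compare double positives within culture pairs, separately as fractions of MitoLite positives and ConA positives. A negative result will count against proteomics only if the checks pass. Support for this procedure is limited and lacks confirmation by another technique.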